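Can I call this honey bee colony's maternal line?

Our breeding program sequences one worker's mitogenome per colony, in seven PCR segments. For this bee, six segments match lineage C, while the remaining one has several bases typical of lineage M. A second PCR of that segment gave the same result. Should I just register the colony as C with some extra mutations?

Mitochondrial DNA is inherited as one unit, so all seven segments should share an ancestry. Yours may come from two bees. The lone segment is normally the misplaced one, but yours repeated, and the other six remain untested.

Go back to that worker's original extract. Amplify the complete M-like segment and at least one C-like segment, then type each separately at distinguishing sites. If C becomes M, redo the entire genome. If M becomes C and C holds, replace that whole segment. If they still disagree, investigate contamination or nuclear copies before registering anything.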